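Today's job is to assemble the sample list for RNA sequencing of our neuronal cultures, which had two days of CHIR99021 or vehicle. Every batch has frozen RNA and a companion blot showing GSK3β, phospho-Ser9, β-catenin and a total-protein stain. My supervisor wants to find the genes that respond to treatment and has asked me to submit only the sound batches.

If I kept only batches with matching GSK3β, I might exclude real responders and skew the gene list. This inhibitor can also lower its target's protein level, as in SH-SY5Y cells after a day at 10 µM. I'll calculate band/stain for treated over band/stain for vehicle, and select evenly loaded batches whose β-catenin rise exceeds vehicle variation. GSK3β may drop, though I can't assume it will in our neurons. I won't rank by phospho-Ser9/total either, since protein loss can push that up without adding any phosphorylated kinase.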